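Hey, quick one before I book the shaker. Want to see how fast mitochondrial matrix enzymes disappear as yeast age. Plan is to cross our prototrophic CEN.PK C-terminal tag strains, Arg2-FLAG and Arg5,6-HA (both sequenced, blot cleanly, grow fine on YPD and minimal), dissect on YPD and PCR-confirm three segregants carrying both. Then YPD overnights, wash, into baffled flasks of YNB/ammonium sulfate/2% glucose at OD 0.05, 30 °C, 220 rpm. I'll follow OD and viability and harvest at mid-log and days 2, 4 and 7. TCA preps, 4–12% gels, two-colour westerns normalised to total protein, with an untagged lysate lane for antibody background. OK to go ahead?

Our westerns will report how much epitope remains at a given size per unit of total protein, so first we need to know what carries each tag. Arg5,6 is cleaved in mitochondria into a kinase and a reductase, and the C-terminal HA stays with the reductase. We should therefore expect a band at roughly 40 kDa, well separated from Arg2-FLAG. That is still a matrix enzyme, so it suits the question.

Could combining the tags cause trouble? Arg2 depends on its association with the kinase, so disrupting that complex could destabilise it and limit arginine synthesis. The mature kinase is untagged, but does that clear the pair? HA could still affect precursor processing or a larger assembly, and each parent shows only that one disturbance is tolerated. Together they might leave cells needing arginine. YPD supplies it during dissection and the overnights, so our ageing flasks would be the first test. We could get almost no growth, or mistake arginine starvation for ageing. Adding arginine would mask the defect and repress the pathway we are measuring.

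The risk is uncertain but cheap to check. Before booking, spot tenfold dilutions of washed segregants, both parents and an untagged strain on minimal medium with and without 1 mM arginine. Go ahead if the doubles match the parents without it, and otherwise run the time course in the separate single-tagged strains.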